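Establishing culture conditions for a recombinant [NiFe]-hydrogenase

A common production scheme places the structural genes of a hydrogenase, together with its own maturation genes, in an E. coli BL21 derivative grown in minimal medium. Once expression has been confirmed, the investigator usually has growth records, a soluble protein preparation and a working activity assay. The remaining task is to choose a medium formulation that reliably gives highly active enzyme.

Titrate nickel from 1 to at least 100 µM in the production strain itself. A suitable series, with controls at either end, is 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 in triplicate. Keep other conditions identical, record growth, and divide activity by the milligrams of protein assayed. The working dose is the lowest that attains maximal specific activity.

Because these hosts import nickel inefficiently, a generous fixed supplement seems safe. For Cupriavidus necator soluble hydrogenase in M9 autoinduction, however, 1 µM is adequate without any added transporter, and 25–100 µM leaves activity unchanged or reduced. A fixed low dose is also unreliable, since the same organism's regulatory hydrogenase, induced with IPTG, can benefit from 100 µM even with a transporter. Reports are mixed and the discrepancy is unresolved, so both values require local verification.

Interpret the curve in light of the genes present. For the soluble enzyme, additional nickel only partly replaces HypA and HypB. It also cannot substitute for a permease such as HoxN1, which roughly doubles or triples activity at low nickel.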